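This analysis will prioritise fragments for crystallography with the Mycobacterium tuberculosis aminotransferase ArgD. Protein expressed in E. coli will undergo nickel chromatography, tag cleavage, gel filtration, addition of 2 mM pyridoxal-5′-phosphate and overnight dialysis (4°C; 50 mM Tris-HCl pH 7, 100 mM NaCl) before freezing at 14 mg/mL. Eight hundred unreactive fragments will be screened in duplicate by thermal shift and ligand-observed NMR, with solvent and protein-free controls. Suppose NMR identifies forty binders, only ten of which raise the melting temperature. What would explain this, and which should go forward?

Let's draw what each assay measures. Ligand-observed NMR can detect a small bound fraction because fragments exchange rapidly and carry the signal into the free pool, so even millimolar binders show up. A thermal shift needs enough preferential binding to the folded protein, at its melting temperature, to move the transition measurably. A weak fragment may shift it by only a few tenths of a degree, and its affinity may fall on heating. We therefore expect many real binders to be thermally silent.

Could dialysis have stripped the PLP, leaving us screening empty enzyme? To explain thirty discordant hits, we would need a substantial apo population that binds them while the melt reports mainly on holoenzyme. But PLP is held by a Schiff base to the active-site lysine, plus extensive phosphate and ring contacts, and we loaded it in excess. Tris can react with free PLP, but at pH 7 it is mostly protonated and competes poorly with that site. One cold night should mainly remove unbound cofactor. The bound aldimine's absorbance at roughly 410 to 430 nm offers a quick confirmation, but extensive loss is unlikely.

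Could the thirty instead be NMR artefacts? Our protein-free controls catch fragment aggregation and direct saturation, and the solvent controls cover vehicle effects. Some fragments may still bind superficially at several sites and give no clear density. That lowers their rank, but discarding them all would require nearly all to be nonspecific, and a missing thermal shift is weak evidence for that.

We can read ten out of forty as ordinary overlap between assays of different sensitivity. We send the ten double positives into crystallography first, favouring clean, dose-dependent shifts. The other thirty form a second tier, ranked by NMR signal, solubility and chemical diversity, and we soak as many as capacity allows into PLP-bound crystals.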